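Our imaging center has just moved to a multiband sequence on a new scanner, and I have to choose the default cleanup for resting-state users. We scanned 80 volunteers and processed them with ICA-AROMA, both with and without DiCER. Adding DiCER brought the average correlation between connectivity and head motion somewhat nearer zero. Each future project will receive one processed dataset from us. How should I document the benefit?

Document how much that benefit changes when you process the same volunteers again. Whatever the scanner, ICA is initialized randomly, and the consequences persist in group statistics. DiCER can amplify them enough to overturn a narrow advantage. The available evidence is from single-band imaging, so you will need to establish the magnitude for your sequence.

1. Lock the volunteer list, initial preprocessing, parcellation and DiCER options.
2. Submit about ten ICA-AROMA jobs per volunteer, using distinct saved seeds and clean working directories. Confirm that their components differ.
3. Complete both pipelines from every job, estimating all subsequent regressors anew.
4. For each cohort-wide repeat, correlate every edge with mean framewise displacement. Record the signed mean, median absolute value, distance dependence and a measure of surviving signal.
5. Publish the average and the lowest and highest values for both options. If one option lands within the other's range, explain that their order can vary between runs.

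Make the range prominent. More repeats sharpen your average, but a project receiving one dataset still faces the whole spread.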